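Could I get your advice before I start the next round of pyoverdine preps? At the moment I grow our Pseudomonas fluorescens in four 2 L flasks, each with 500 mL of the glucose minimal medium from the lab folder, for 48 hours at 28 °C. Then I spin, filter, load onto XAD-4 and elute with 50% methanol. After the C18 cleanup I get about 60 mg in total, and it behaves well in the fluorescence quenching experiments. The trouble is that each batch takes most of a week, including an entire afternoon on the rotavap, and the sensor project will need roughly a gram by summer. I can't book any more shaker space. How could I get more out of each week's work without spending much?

Your best bet is to switch to iron-free succinate medium. You're recovering 30 mg per litre, and good producers can give 100 mg or more in succinate. Glucose cultures often acidify, which lowers production, and the folder recipe may also include iron, which represses it.

The standard recipe per litre is 6 g dipotassium phosphate, 3 g monopotassium phosphate, 1 g ammonium sulfate, 0.2 g magnesium sulfate heptahydrate and 4 g succinic acid, brought to pH 7.0 with NaOH. Use ultrapure water and acid-rinsed flasks, and grow the starter in the same medium.

Next run, give two flasks each medium. Compare supernatants at 24, 40 and 48 hours by absorbance at 380 nm, diluted in pH 5 acetate buffer because the spectrum depends on pH. Harvest when the signal levels off. If succinate disappoints, try 5 g/L low-iron casamino acids with phosphate and magnesium. Stay at 500 mL per flask, since fuller flasks aerate poorly.

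More product could overload your columns. Adjust the supernatant to pH 6 before loading the XAD-4, watch the flow-through absorbance, and add resin or reload if pigment breaks through. Check the C18 capacity too.

To shorten the rotavap session, drain the water wash, let the resin soak in eluent for 15 minutes and collect only the strongly coloured fractions. Water is the slow part, so remove just the methanol and load the aqueous remainder directly onto C18. Freeze-dry the final product if you can borrow a dryer. You could also grow two batches a week if your existing shaker slot allows, freeze the crude concentrates in the dark and do one pooled cleanup.

A threefold improvement would get you a gram in six batches instead of seventeen. Before pooling, compare the new material's spectrum and quenching response with your current stock, because the medium can shift the mix of pyoverdine forms.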